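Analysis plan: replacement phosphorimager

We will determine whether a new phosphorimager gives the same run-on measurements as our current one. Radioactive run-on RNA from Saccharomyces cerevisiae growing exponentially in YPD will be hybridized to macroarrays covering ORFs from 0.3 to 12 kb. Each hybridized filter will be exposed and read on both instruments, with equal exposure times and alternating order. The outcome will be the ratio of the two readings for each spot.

The analysis will use ordinary paired ratios. ORF length becomes a problem in these experiments when different genes are compared for transcription, because run-on signal declines with length more steeply than Pol II ChIP signal, even after normalization to genomic DNA. Such comparisons call for subtracting the difference between the assays' length curves within each probe design.

Here, both readings in a ratio come from the same labeled RNA bound to the same spot. Whatever the gene's length contributes to that label is fixed before either instrument reads it. It is identical in numerator and denominator and cancels, whether it originates in the labeling reaction or in the living cell.

We will subtract local background, calculate log2(new reading/current reading) for each spot, and plot that value against the spot's mean log2 intensity. The median log ratio will estimate the scale factor between instruments, and the spread will describe their agreement. We will report that factor and the 95% limits of agreement directly from the paired readings, with no length correction.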